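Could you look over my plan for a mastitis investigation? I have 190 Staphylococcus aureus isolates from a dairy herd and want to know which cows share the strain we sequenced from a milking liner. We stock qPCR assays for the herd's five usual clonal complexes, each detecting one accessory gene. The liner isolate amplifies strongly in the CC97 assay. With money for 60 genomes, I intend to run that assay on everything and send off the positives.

Keep the negatives in play. Near-identical members of one clone can differ in an accessory gene, so the liner isolate's signal does not guarantee that its relatives will amplify.

Run known positives and negatives at similar DNA concentrations, and set each assay's Ct cutoff just above the early cluster of true positives. Test CC97 negatives for the other complexes, commonest first, dropping only those clearly assigned elsewhere. Intermediate signals count as unassigned. Confirm the species of the unassigned isolates and sequence them, then spend what remains on CC97 positives. Judge matches by genome-wide distance.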